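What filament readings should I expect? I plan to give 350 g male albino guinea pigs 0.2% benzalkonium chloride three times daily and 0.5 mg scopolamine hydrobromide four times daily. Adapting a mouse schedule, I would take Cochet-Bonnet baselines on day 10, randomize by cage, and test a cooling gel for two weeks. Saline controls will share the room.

Best answer: Look at where your calendar came from. A schedule borrowed from another species assumes that both reach the same stage at the same time. If the response passes through different phases, you can start in one and finish in another, and that change gets mixed up with your treatment.

Your baseline lands in a phase of edema, epithelial defects and sometimes ulcers. Expect barely any blinking, probably because of acute injury. Sensitivity will then climb, so a useful gel could appear to make the eyes more tender.

These corneas go from nearly numb around day 10 to hypersensitive by day 21 without any change in dosing. By then, expect blinks at roughly 50 mm, against 25–30 mm in controls, although those figures come from one laboratory.

Have a veterinarian monitor the ulcers, with humane endpoints agreed beforehand. Take baselines on day 21, and randomize once edema and ulcers have largely cleared, dry eye persists and sensitivity exceeds control values. Give gel or vehicle on days 22–35, keeping both inducing agents going throughout.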